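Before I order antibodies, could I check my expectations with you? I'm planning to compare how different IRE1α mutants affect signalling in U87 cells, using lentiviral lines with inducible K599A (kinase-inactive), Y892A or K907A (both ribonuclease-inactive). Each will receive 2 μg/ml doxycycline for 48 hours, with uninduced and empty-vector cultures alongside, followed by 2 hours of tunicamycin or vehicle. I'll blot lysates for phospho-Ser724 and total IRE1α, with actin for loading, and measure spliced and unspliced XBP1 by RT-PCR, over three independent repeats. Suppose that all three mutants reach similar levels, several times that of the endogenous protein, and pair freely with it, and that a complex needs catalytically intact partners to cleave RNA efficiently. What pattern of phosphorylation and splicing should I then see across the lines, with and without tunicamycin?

I'd expect all three induced mutants to suppress XBP1 splicing, with phosphorylation separating them: low for K599A and strong for Y892A and K907A.

Starting with the controls, empty-vector and uninduced cells should show little phospho-Ser724 and mostly unspliced XBP1 in vehicle. Two hours of tunicamycin should give clear splicing and a rise in phosphorylation, although that band may be faint at endogenous levels.

K599A can't phosphorylate its partners, and it occupies most of the endogenous protein. Total IRE1α will be high, but the phospho-to-total ratio should stay low with or without tunicamycin. A trace could come from endogenous kinase acting on the mutant. Splicing should be strongly blunted.

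Y892A and K907A retain their kinase activity, so they can still phosphorylate each other. Overexpression encourages clustering, so I'd expect appreciable phospho-Ser724 even in vehicle, with a further rise after tunicamycin unless it is already near maximal. Splicing should nevertheless remain low, because their complexes cleave RNA poorly.

Could the endogenous protein rescue splicing? With, say, a fourfold mutant excess and random pairing, only about a fifth of endogenous molecules would have a normal partner, and fully normal larger complexes would be rarer. That leaves a weak spliced band after tunicamycin, well below the controls.

Actin should stay constant, and your phospho and total antibodies are the right pair for distinguishing the kinase defect from the ribonuclease defects.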